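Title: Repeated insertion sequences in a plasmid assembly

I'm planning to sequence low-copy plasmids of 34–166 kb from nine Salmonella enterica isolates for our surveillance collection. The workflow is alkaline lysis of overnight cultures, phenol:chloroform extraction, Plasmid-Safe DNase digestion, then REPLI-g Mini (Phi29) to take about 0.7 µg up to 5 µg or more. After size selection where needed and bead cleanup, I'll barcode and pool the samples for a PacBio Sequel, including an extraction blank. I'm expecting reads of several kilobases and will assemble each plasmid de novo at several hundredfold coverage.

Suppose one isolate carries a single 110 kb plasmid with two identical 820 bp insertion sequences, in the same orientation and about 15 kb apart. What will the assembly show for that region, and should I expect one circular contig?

What matters is whether your reads cross each 820 bp copy into unique sequence on both sides. Reads of several kilobases will do that many times over at your coverage. They needn't span the 15 kb between copies, which assembles through ordinary overlaps.

Phi29 does more than copy, since strand displacement also creates branches and chimeric joins, often inversions. To mislead the assembler, though, the same false join would need support rivalling the true junction. You are amplifying only about tenfold from an enormous number of templates, so individual chimeras should be scattered and heavily outvoted. The same goes for point mutations, which proofreading already keeps rare.

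The handling could also cost you template. Phenol extraction and pipetting can break a 110 kb circle, and Plasmid-Safe will then digest it along with the chromosome. That removes whole molecules, however, so it lowers yield without selectively deleting this region. It would matter only if so little survived that residual chromosome dominated the reads, which several hundredfold plasmid coverage would rule out. Gentle mixing and wide-bore tips are sufficient precautions.

So yes, expect one circular contig of about 110 kb, with both insertion sequences in the same orientation and the intervening 15 kb intact. Trim any duplicated end overlap, then map the reads back to confirm that they span each copy with its own flanks and cross the circularization point. Some uneven coverage and isolated split reads are normal after amplification.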